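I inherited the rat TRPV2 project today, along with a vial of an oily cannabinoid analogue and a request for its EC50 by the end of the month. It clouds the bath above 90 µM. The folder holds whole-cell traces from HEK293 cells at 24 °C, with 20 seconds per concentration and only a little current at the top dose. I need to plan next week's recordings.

I cannot add more compound, so my first thought is to sensitize the channels with heat. But that only solves size. Back at 24 °C, the larger current could still be creeping upward minutes later, and my 20-second readings would partly measure exposure time. I need speed too, which means keeping the cell warm afterward.

So I will break in using calcium-free solutions, hold at −70 mV, and ramp once to about 60 °C without drug, looking for steep inward current near 55 °C. Then I will park the perfusate at 42 °C for everything that follows. Once the baseline settles, I will try 10, 30, 60 and 90 µM, moving on only when the current flattens. Each cell costs a coverslip, since its neighbors get heated too.

I will fit a Hill curve after subtracting that warm baseline, and quote an apparent EC50 for these conditions only if the top bends over. This approach has little evidence behind it, so I want to see those plateaus myself, alongside identically heated vehicle and untransfected controls.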